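When you stain decalcified specimens for DLL3, you might expect acid only to weaken the signal, so that any surviving positive can be trusted. Prolonged decalcification can also create false staining. After 24–48 hours in Sakura TDE30, a mix of formic and hydrochloric acid, DLL3-negative cells can show membranous staining with the SP347 antibody. That exposure is longer than the manufacturer recommends. True staining in routinely processed positive cells is granular and cytoplasmic, and the same acid exposure weakens it.

Both effects occur in formalin-fixed cell blocks. The loss is well measured in small cell lung cancer lines, but the false staining rests on unquantified observation of one line, A549. Whether they extend to bone specimens or the usual 1–2 hours in TDE30 isn't established. One guess at the cause is the reagent's extreme acidity, at pH 0.1. The false staining could instead be detection-system background, or a peculiarity of trypsinised A549 cells.

When decalcification must be prolonged, use Kristensen solution (1:1 8 N formic acid and 1 N sodium formate, pH 2.2) instead of TDE30. It causes no detectable loss of DLL3 staining in cell blocks over 24–48 hours. Whatever the cause of the false staining, check each decalcification process you use:

1. Fix known negative and low-positive tissue in formalin for 24 hours. Do not substitute Cytolyt, which itself gives weaker DLL3 staining.
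2. Split each sample. Leave one half undecalcified, and put the other through your actual protocol for the longest time you allow.
3. Stain both halves with SP347 and a negative reagent control.
4. Compare pattern and intensity. New staining in the negative tissue means that the process creates false positives, and matching staining in the reagent control points to detection background. Loss in the low-positive tissue means that negative and weak results are unreliable.

If prolonged TDE30 fails this check and you want to keep the reagent, first try limiting it to 1–2 hours, then repeat the check.

For specimens already exposed to prolonged strong acid, run the check on that protocol. If it shows false staining, the first thing to try is reporting membranous-only results as indeterminate and restaining undecalcified or gently decalcified tumour. Whether pattern separates true from false staining in tissue isn't established, and real DLL3 also occurs on the membrane, so do not call these specimens negative. Other specimens given the same exposure are not automatically cleared, because they could be under-scored.

Score as usual when the specimen is formalin-fixed and undecalcified, or when your process leaves both controls unchanged. Otherwise, hold membranous-only, weak and negative results, and ask for better-preserved material.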